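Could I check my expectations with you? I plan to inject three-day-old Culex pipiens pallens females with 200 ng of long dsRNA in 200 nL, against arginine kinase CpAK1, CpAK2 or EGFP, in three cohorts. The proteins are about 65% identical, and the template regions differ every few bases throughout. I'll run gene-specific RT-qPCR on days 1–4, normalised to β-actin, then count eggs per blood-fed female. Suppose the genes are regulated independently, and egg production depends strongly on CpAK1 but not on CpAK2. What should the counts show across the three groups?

I first wonder whether either dsRNA could silence the other kinase. Dicer cuts long dsRNA into pieces of about 21 nucleotides, and efficient cleavage needs a nearly perfect match over that length. Protein identity of 65% says little about this, whereas templates that differ every few bases leave essentially no shared siRNAs. To confuse the result, CpAK2 dsRNA would have to remove a substantial share of CpAK1 message, which is unlikely and would show up when both transcripts are measured in each group.

Next I ask what else separates the kinase groups from the EGFP group. Wounding, injection volume, dsRNA mass and age are matched, so their effects should largely cancel. The error that might not cancel is in β-actin, which can shift with blood feeding and ovarian growth, and so could differ in females whose eggs develop poorly. However, it would have to change severalfold to fake or hide a good knockdown. That is unlikely among females matched for day and feeding state, and it would not affect the egg counts themselves.

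I also consider whether losing an enzyme that buffers ATP could reduce survival or feeding, leaving the less affected females to be counted. Counting per blood-fed female stops non-feeders from being scored as infertile, and losses would have to be heavy and selective to erase a strong effect. More probably they would just shrink it a little.

So, given effective knockdown, I expect clearly fewer eggs per blood-fed female with CpAK1 dsRNA, and similar, normal counts with CpAK2 and EGFP dsRNA. The CpAK1 reduction will probably be partial, because RNAi leaves some enzyme behind. Each kinase dsRNA should lower only its own transcript, and that confirmed CpAK2 knockdown is what will make its unchanged egg count informative.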